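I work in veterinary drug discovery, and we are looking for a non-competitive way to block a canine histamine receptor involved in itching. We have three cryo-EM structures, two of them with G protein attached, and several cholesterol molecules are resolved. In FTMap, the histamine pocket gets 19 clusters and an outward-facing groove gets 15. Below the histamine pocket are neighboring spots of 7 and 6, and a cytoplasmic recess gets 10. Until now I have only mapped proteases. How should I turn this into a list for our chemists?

Build the list from where each pocket places within its own structure. With proteases you probably looked for 16 clusters, but here that would leave only the histamine site. Allosteric pockets inside GPCRs often miss that mark even when they bind potent compounds. They share a finite number of clusters with orthosteric and lipid sites, and their portion may be divided between neighboring spots.

Start by deleting the G protein and everything else outside the seven-helix domain. Model in absent side chains so that gaps do not attract probes. Send each of the three cleaned structures through FTMap and through FTSite, whose contact-based ranking of grouped hot spots gives a useful second view.

Now apply the central rule. A pocket qualifies if it holds one of FTMap's first three hot spots, labeled 0 to 2, or coincides with one of FTSite's first three sites. Qualifying in a single structure is enough, because scores vary considerably with conformation.

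Give split pockets a second chance. If your 7 and 6 persist, occupy one cavity, and have centers within roughly 5 Å, treat them as 13 and see whether that makes the top three. The evidence for adding counts is thin, so mark pockets admitted this way. Higher counts can go earlier on the list, but no reduced pass mark has been established.

Next, put the ligands and cholesterol back to identify orthosteric and lipid sites. Your outward groove may be one of the latter. Both programs are unreliable at the membrane interface, so do not exclude binding there on their word.

Finally, run the same workflow on aminergic receptors with known interior modulators. Remove each modulator and ask whether a shortlisted hot spot lies within 5 Å of it. If not, relax the rank limit for this family.

Tell the chemists that these are hypotheses with an unmeasured false-positive rate, and that structures without a bound modulator may hide some pockets.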